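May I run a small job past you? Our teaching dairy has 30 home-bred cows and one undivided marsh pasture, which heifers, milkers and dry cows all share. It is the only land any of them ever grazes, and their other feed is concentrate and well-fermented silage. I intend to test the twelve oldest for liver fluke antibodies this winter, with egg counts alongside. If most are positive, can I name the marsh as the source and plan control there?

Yes, name the marsh and plan control there if the results come back as you suppose. Old cows mislead when they have had somewhere else to become infected, such as a separate heifer field or dry-cow paddock. They can test positive years later, probably because untreated flukes are long-lived, and their present pasture then gets the blame.

Your animals are born on the farm and graze the same ground at every age, with no other fresh forage. Whether a cow acquired her flukes as a yearling or last autumn, she acquired them on the marsh. You do not need to follow negative cows through a season to choose between sources.

Take blood and faeces from the twelve as intended. Antibodies will show exposure, and eggs in untreated cows will confirm live flukes. If they are positive, restrict access to the wettest ground and agree a treatment programme with your vet for all the groups that graze it, using products permitted for dairy animals and observing milk withdrawal periods.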